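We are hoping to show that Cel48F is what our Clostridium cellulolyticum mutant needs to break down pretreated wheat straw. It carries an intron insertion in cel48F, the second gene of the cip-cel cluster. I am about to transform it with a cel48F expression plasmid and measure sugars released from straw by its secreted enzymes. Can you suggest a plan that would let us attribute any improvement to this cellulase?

Save part of every enzyme preparation for immunoblotting, above all the complemented one. If your intron silences the later cellulases, adding one gene may return more than one enzyme. Cel48F itself comes back when one particular cipC insertion is complemented with a cipC-only plasmid. That is the only established case, so test your combination directly.

Prepare supernatants from wild-type, mutant, vector-only and complemented cultures. Assay them on straw, then probe equal loads for Cel8C, Cel9G, Cel9E and any other relevant downstream enzyme. The vector-only sample cannot do this job for you, as it would lack both the supplied and the silenced enzymes. Nor can replicate clones, since separate transformations have been known to yield nothing but affected ones.

If sugar release improves and blots able to see traces find those enzymes only in the wild type, credit Cel48F.

If they reappear, seek an equally polar allele with working Cel48F. That route has precedent, though no head-to-head evaluation, and normal activity would support your gene's role. Otherwise, try deleting the downstream genes and complementing again. Failure could mean both are needed, but if rescue holds, report that Cel48F works without them.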